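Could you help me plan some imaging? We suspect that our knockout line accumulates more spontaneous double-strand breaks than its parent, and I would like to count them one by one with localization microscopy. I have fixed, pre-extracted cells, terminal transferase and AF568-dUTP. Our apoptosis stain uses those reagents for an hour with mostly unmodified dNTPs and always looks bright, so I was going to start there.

Plan around labelling as many ends as possible. Apoptotic nuclei look bright despite missed ends, whereas your count would suffer. The likely trouble is that unmodified nucleotides are incorporated much faster, leaving certain tails nonfluorescent.

1. Make the dye nucleotide the majority, at 50 µM against 10 µM dNTPs altogether.
2. Let the transferase work for around 12 hours at 37 °C, preventing evaporation and light exposure.
3. Since this recipe is not widely validated, vary duration and dNTPs on matched, damaged cells. Look for stable background-corrected counts with little signal when enzyme is omitted.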